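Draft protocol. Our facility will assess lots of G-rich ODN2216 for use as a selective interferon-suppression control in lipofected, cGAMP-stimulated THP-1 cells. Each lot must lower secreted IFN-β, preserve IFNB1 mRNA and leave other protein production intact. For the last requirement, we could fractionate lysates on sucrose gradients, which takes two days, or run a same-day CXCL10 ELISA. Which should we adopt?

Comments. The quicker test assumes that one protein is representative of the rest. When a cell represses translation unevenly, a protected message hides the extent of the repression. The facility could thus certify a broadly damaging reagent as selective and pass the error to every user.

Adopt the gradients. In these cells CXCL10 escapes the global shutdown by which such DNA silences interferon, so its normal secretion certifies neither translation nor health.

1. Test each lot against an equal mass of a control with thymines substituted for the terminal guanines. Include untreated cells and measure viability.
2. At eight hours, add 100 µg/ml cycloheximide, separate lysates on 10–50% sucrose and record absorbance at 254 nm.
3. Spike four fractions equally with foreign RNA, and determine the distributions of IFNB1 and CXCL10.
4. Withhold the label "selective" from any lot that depletes polysomes, even if CXCL10 remains heavily loaded.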